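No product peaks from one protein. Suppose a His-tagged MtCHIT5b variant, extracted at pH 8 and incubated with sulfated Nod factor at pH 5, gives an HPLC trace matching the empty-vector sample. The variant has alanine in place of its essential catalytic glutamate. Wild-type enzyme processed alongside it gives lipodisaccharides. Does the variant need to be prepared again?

No repeat is needed. Extraction at pH 8 followed by assay at pH 5 can miss Nod factor cleavage by a catalytically competent chitinase, and a blank from such a protein merits comparison with a pH 7.5 preparation and a pH 7 assay. This variant, however, lacks the glutamate required for hydrolysis, and changing the purification will not replace it. The wild-type products also show that this run could detect cleavage. Record the variant as inactive, as expected, and continue using it as a negative control with your existing protocol.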